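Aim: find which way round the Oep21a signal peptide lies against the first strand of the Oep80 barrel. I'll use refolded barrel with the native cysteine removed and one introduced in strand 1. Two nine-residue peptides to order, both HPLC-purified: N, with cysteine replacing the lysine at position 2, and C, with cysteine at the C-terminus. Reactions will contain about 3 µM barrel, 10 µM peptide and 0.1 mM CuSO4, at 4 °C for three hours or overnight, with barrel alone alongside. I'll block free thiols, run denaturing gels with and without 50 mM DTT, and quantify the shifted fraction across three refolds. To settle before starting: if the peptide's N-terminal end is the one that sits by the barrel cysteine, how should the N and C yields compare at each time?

Copper-driven disulfide formation traps encounters cumulatively, so yield reflects time as well as proximity. Even the wrongly placed cysteine can react through occasional collisions or reversed binding. Could that erase the difference? At 10 µM peptide, random encounters should be slow compared with reaction between thiols held together by strand pairing. The two cysteines lie seven residues apart, roughly 20–25 Å in an extended strand, so one bound pose cannot suit both. Free peptide will also oxidise to dimers, which limits continued background labelling. Both peptides share the same conditions, so the comparison should hold.

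If the N-terminal end sits by the barrel cysteine, N should give clearly more adduct than C at three hours. Overnight, N should still lead, although the ratio may narrow as N plateaus and C creeps up. Three hours is therefore the sharper comparison. I'll score the band shifted by about 1 kDa that disappears with DTT and is absent from barrel alone, pairing N and C within each refold.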